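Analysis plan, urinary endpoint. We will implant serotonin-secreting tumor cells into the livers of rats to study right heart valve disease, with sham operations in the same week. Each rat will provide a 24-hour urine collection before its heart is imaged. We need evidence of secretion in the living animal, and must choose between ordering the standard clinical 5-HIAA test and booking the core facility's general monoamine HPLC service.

We will book HPLC and request serotonin, 5-HIAA and a creatinine assay. In mice with such tumors, 5-HIAA can remain near control levels while the right heart valves enlarge, so a working model looks negative. In rats this is a risk, and even the mouse results differ between labs. We will therefore pilot about seven rats per group, comparing log(serotonin/creatinine) and the equivalent 5-HIAA value with concurrent shams. We will report both, keep 5-HIAA if it rises clearly and reproducibly, and make serotonin primary if it alone separates the groups.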